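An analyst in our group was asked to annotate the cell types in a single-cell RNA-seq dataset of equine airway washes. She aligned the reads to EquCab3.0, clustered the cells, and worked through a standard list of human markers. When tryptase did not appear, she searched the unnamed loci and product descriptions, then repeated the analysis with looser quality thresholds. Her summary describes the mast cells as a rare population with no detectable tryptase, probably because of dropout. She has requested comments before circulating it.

She should read the mast cell cluster's own top markers and verify any surprising one from its protein, starting with RET. In EquCab3.0 annotation, that symbol appears to have been attached to tryptase. Her searches could easily miss this, since the locus already has a name, descriptions help only when correct, and thresholds have no effect on labels.

I suggest revising the analysis in this order.

1. Establish the cluster without relying on tryptase, using MS4A2, FCER1A, LTC4S, HPGDS and GATA2 together.
2. Compare it with the remaining cells and sort the genes by fold change. A receptor tyrosine kinase standing where an abundant granule protease ought to be is a reason to investigate.
3. Obtain the candidate's protein from the reference that produced the matrix, translating the coding sequence if necessary. Tryptase has approximately 275 residues and authentic RET approximately 1,100. Then align it with human tryptases, requiring high homology and conservation of the catalytic histidine, aspartate and serine. This step matters most, because another release or provider may have named the gene properly.
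4. Run `FeaturePlot(obj, features = "RET")` and `VlnPlot(obj, features = "RET")`, and check that the signal follows MS4A2 and FCER1A.
5. If both protein and expression agree, write "tryptase (annotated as RET)" on the figures. Amend the gene mapping before anyone converts orthologues or tests pathways.

The revised summary should acknowledge that this is an inference from sequence and expression, and that it does not resolve TPSAB1 versus TPSB2.

The word "rare" also needs support. Sequencing of horse lavage tends to recover fewer mast cells and granulocytes than are seen on slides, so she should consult matched cytology. Relaxed filters are unlikely to bring those cells back. Loading within an hour in medium with serum and RNase inhibitor may improve overall proportions, but the evidence is thin, and she should not expect it to rescue mast cells.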